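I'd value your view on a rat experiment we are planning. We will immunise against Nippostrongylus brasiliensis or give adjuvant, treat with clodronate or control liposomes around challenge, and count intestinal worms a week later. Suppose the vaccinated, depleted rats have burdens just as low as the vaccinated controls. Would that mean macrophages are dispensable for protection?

It would support that reading if depletion worked and the counted rats represent the group you challenged. If many died first, low burdens might describe only the best-protected survivors.

Such losses are known in mice given Heligmosomoides polygyrus. Unvaccinated C57BL/6 CCR2 knockouts succumb with gut bleeding 7–9 days after 200 larvae, and with clodronate, around two-thirds of even vaccinated mice can die. Your host and worm differ, so treat this as a risk to test.

Begin with a few rats per arm, housed together, plus uninfected rats on clodronate. Set humane endpoints and monitor for two weeks, watching closely from the start because your larvae cross the lungs early. Illness without worms points to the treatment, while illness in undepleted rats points to the dose or colony.

If all stay healthy, proceed under continued observation. If only unvaccinated depleted rats suffer, centre the experiment on the two vaccinated arms, with undepleted adjuvant controls confirming infection. If vaccinated ones suffer too, try earlier sampling or pilot a lighter challenge throughout. In every case, put survival beside each burden.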